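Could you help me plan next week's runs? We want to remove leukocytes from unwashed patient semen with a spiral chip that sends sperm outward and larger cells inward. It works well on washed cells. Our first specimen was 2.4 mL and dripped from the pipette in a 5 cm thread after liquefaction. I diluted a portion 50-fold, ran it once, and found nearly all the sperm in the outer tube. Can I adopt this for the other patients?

Run the outer output through again, starting with four passes in total and discarding the inner output each time. In semen this viscous, most leukocyte-sized particles can follow the sperm on the first pass, despite the dilution. Sperm still focus normally, so your count cannot show separation.

The first one or two passes mainly condition the fluid, and later ones purify it. Surviving gel probably displaces large particles from the inner wall until it is broken up or discarded, though this is unconfirmed.

For a test run, dilute 1 mL to 50 mL and add fluorescent 10-µm beads for leukocytes and 6-µm beads for sperm. Keep your washed-cell flow rate. Expect about 3 mL at the end, which must exceed your dead volume.

Count beads and sperm after every pass, and image the large beads to confirm that they return inward. Multiply the separate fractions retained to get overall carryover, and stop at your purity target. If focusing never recovers, dilute further or prewash. The evidence is limited, so verify with real leukocytes.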